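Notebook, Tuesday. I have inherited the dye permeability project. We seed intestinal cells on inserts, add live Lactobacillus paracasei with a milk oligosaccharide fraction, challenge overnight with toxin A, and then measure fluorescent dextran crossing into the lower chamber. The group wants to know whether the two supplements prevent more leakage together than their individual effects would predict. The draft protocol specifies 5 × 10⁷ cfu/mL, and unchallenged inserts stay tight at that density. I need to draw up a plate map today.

Lactobacilli multiply overnight, and their synergy with oligosaccharides can peak at small inocula and disappear above 10⁷ cfu/mL. Measuring dextran won't change that biology. I'll anchor on 10⁵ and cover 10³ through 10⁸ tenfold, with and without oligosaccharides, including zero bacteria, all challenged. I want the dose where leakage prevented by the pair most exceeds the summed individual reductions.

Tight unchallenged inserts can't reassure me, because overdosing may only show under toxin. Nor should pH 5 put me off, since protective cultures get that acidic. My anchor has limited support, so I'll repeat the titration.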